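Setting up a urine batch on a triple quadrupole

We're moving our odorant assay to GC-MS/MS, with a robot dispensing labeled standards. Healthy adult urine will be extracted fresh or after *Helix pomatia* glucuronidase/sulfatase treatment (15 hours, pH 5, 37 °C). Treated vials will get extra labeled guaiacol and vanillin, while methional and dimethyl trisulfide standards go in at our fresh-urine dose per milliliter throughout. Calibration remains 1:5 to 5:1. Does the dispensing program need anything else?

It needs separate sulfur spikes for the treated vials. Methional and dimethyl trisulfide offer no obvious place for conjugation, but they typically end up ten to fifteen times higher after this incubation, by a route nobody has established. That happens before injection, so changing the detector doesn't remove it. A ratio near 1:1 in fresh urine would become 10:1 or more, well past your top calibrator.

Give the robot a short pilot consisting of fresh, treated and enzyme-free incubated aliquots of one urine, plus an enzyme-in-buffer blank. As the first setting for each treated sulfur standard, enter expected fresh concentration × milliliters of urine × 12. Leave buffer out of that volume.

Look at the ratios, and revise and repeat any dose that misses the calibrated range. Subtract a substantial blank or replace the enzyme. Should incubation alone raise a target, correct for it or cut the time. An increase seen only in treated urine needs no correction.

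Save the confirmed doses as a treated-urine program, and have the software flag out-of-range samples for rerunning.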